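The cattle bacterium Mycoplasma bovirhinis often carries a second version of parC, a gene encoding an antibiotic target. Primers designed from the reference strain pass over it. When a mutation linked to low susceptibility lies only there, sequencing returns a clean, misleadingly normal read.

Antithrombin gives similar false comfort. This protein is used to detect 3-O-sulfate on the cell-surface sugar heparan sulfate, but binds only certain arrangements of it. A knockout can abolish binding while most of the modification remains. In both cases, a tool that recognises some forms is trusted to report them all.

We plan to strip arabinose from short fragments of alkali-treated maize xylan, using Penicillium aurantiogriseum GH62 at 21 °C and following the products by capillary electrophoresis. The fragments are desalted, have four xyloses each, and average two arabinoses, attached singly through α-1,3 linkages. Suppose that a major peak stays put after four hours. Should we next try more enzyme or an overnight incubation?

Both options assume that one enzyme accepts its target in every setting. Yet recognition can depend on the surroundings, and adding more of a tool seldom widens its range. GH62 corresponds to the primers or antithrombin, and arabinose with a decorated neighbour to the overlooked form. With two branches on four xyloses, such neighbours are likely, and a stubborn peak could be wrongly written off as lacking arabinose.

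An arabinose can resist GH62 when the next xylose carries arabinose or methylglucuronic acid, even with 2 μM enzyme for 24 hours, possibly through steric hindrance. GH51 can still remove it, so try that next, on a separate aliquot. Results differ among laboratories, so also give each enzyme known isolated and adjacent substitutions. If only GH51 moves your peak, while GH62 cuts the isolated control, suspect crowding. Check that the product migrates with linear xylotetraose, and locate the original branches by tandem mass spectrometry.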